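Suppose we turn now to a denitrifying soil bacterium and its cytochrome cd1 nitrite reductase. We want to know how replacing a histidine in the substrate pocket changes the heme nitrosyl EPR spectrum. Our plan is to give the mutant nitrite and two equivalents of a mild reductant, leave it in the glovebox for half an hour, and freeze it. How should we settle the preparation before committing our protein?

First ask how much nitrosyl will be in that tube. A different enzyme, cytochrome c nitrite reductase, has an active-site variant for which this schedule gives a perfectly usable spectrum while forfeiting half the signal or more. Add 30 equivalents of the NO donor DEANO at 30 minutes, wait another hour, and its signal grows two- to threefold, to roughly full occupancy.

Whether cd1 benefits is an open question, so we test it cheaply. Fill two capped anaerobic 1 mm cuvettes with 10 µM enzyme, 2 mM nitrite and 20 µM reduced indigo tetrasulfonate. After half an hour, give one 300 µM DEANO and the other the same volume of solvent. Follow both for an hour, subtracting dye and nitrite absorbance. Use cd1's own nitrosyl bands, because heme d1 has a distinctive spectrum.

Now we can choose. If the donor cuvette clearly holds more nitrosyl, we scale up with donor and freeze at the plateau. Otherwise, we leave it out and adjust the time or the amount of mild reductant.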